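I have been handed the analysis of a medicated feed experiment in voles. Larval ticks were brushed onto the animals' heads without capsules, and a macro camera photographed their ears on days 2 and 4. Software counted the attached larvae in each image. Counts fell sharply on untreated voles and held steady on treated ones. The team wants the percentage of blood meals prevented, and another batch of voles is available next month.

The camera records only larvae that are in view and still attached, whereas a successful larva drops off. One feeding under fur may never be photographed. Dead larvae linger in the pictures, and newly visible ones can replace those that left. Subtracting my two counts could therefore suggest perfect protection despite real survivors. For this batch I can say only that treated voles showed no net detachment and that completed feeding was not measured.

Next month I will give each vole the same number of larvae and cage it alone on wire over water. I will search the water twice daily from infestation through day 4, continuing while live larvae feed. Efficacy will be 100 × (C − T) / C, using mean replete larvae per control and treated vole. About eight weeks later I will recalculate with molted nymphs.

Every control should yield replete larvae. Since these voles can groom freely, I must also compare the fraction of larvae accounted for between groups. I will pair each animal's yield with its plasma drug level, because one light eater could supply every survivor.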